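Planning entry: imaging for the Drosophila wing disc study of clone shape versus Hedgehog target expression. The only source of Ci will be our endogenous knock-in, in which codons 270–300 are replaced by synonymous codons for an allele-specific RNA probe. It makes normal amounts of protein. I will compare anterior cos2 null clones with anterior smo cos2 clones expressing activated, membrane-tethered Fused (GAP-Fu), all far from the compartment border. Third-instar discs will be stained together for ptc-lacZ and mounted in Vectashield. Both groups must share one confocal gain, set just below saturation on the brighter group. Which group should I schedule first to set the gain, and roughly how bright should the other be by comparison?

What we will measure is β-galactosidase staining, which follows Ci activity and not simply how much Ci is present. We should first ask whether the knock-in changes that activity. Altering amino acids 270–300 might disturb regulation by Suppressor of fused, but synonymous codons leave every residue intact. An effect on translation or RNA stability would be the remaining worry, and protein levels are normal. We can treat this as wild-type Ci.

In the cos2 clones, we lose the scaffold that promotes processing of Ci into its repressor, so full-length Ci accumulates. That turns on ptc-lacZ, but Suppressor of fused still restrains the protein. Far from the border there is essentially no Hedgehog, and endogenous Fused depends on Cos2 for normal activation anyway. We therefore expect clear but intermediate expression.

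The other clones have the same processing block, with active Fused added. Could losing smo cancel the benefit? Smoothened acts upstream, and GAP-Fu bypasses it. Could the kinase need Cos2 to reach Ci? That might reduce its efficiency, but tethered Fused is activated without the usual complex and should still be able to phosphorylate Ci and relieve its inhibition. These clones should approach the level of the normal border stripe, roughly twice the partial response.

Would anything in the imaging reverse that order? Shared staining and mounting remove the main technical differences. Extra Patched induced in the clones cannot feed back meaningfully with Cos2 absent, and their position keeps the endogenous stripe from contributing. Clone size and shape will affect total fluorescence, but saturation depends on the brightest pixels, so it is expression per cell that matters.

We should schedule the smo cos2 GAP-Fu discs first and set the gain just below saturation on their brightest clones. We expect the cos2 clones to be about half as bright, and readily visible at that gain. We can be fairly confident of the order, while the ratio is a rough estimate.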